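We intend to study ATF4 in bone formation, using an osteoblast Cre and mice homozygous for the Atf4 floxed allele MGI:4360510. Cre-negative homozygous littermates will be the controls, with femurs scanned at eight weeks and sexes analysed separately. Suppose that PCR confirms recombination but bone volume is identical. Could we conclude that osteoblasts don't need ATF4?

**Best answer.** Both sides of your comparison are genetically modified. Two groups can agree because a treatment does nothing, or because the control has independently reached the same state. Some leukaemia cells, for example, die from an inhibitor's "inactive" analogue, for unknown reasons, which obscures whatever the inhibitor achieves.

Your active control is the floxed allele. Its loxP cassette disrupts the first splice donor, and it has been found to act as a null without Cre. The evidence is limited and doesn't cover bone, but you would probably be comparing two deficient groups and wrongly declaring ATF4 unnecessary. Recombination PCR would not reveal this.

Before breeding cohorts, sequence the insertion junctions. Culture osteoblasts from Cre-negative homozygotes and wild-type littermates, induce ATF4 with thapsigargin, and compare normalised protein signals. If only the wild types respond, the line can serve as a whole-body knockout, but your osteoblast question needs a validated allele or targeted knockdown.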